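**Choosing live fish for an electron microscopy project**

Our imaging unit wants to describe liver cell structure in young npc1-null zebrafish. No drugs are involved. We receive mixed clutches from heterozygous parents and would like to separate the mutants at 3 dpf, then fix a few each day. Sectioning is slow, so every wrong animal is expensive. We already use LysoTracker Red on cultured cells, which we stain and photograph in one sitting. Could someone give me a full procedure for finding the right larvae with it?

The main change from your cell routine is a two-hour wait between staining and looking. Normal larvae take up plenty of dye, so mutants have only a slight lead at first. In clean water, the siblings' olfactory placodes fade while those of mutants stay bright for hours, probably because their lysosomal compartment is enlarged.

Start a little over three hours before you want to sort.

1. Wash the 3 dpf larvae twice with egg water. Carry known wild types through every step in their own dish.
2. Dilute 1 mM LysoTracker Red DND-99 stock 1:1000 in egg water to give 1 µM. Stain for one hour, protected from light.
3. Wash three times.
4. **Put the larvae in dye-free egg water in a dark 28.5°C incubator for two hours.** This step creates the contrast, and brief washes cannot replace it. Offset the start times of large batches so that all wait equally long.
5. Anesthetize a few at a time with 0.16 mg/ml tricaine. Using the red channel, find the paired olfactory placodes ahead of the eyes.
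6. Inspect the wild types first. If their placodes are still bright, renew the water and allow more time.
7. Collect larvae from the cross whose placodes remain intense. Rinse off the anesthetic and move them to fresh dishes.

Expect to keep about one in four. If you are keeping many more, the dye probably has not cleared from the siblings.

The evidence for this method is narrow, so try a spare clutch first. Score it after one, two and three hours, and genotype both bright and dim fish. Choose your interval by purity (mutants picked divided by larvae picked) and recovery (mutants picked divided by all mutants). Other ages, weaker alleles and other lysosomal mutants need fresh validation.

For your project, save tail tissue for genotyping before fixation. Dim fish include heterozygotes, so do not label them wild type. Give your controls the same staining, since its harmlessness to development is poorly documented.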